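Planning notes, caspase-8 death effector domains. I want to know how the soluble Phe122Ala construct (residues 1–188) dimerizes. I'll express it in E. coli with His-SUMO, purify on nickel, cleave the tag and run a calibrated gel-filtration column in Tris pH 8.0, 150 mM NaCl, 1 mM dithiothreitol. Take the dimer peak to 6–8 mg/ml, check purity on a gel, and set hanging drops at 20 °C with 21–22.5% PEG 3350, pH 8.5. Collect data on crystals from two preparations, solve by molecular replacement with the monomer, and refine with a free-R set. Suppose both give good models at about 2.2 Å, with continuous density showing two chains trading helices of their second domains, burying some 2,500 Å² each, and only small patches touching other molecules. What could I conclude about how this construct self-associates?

Your density reports how the chains are arranged in the crystal, so the main question is whether packing created the pair. If it were just two neighbouring monomers, you would expect self-contained folds meeting across a modest patch. Exchanged helices burying 2,500 Å² per chain, with all other contacts small, look very different. You also selected a dimer peak before adding PEG, so an artefact would require one dimer to rearrange into another during crystallisation. That is possible, but nothing here suggests it.

Molecular replacement can bias connectivity, but a monomeric search model would favour the unswapped fold. Continuous crossover density at 2.2 Å from two preparations is therefore persuasive, and a hinge omit map would document it.

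You could conclude that Phe122Ala residues 1–188 form a domain-swapped dimer by exchanging helices of the second death effector domain, and that this is very probably the dimer you isolated in solution. The result does not establish when the swap forms, how readily it reverses, or whether wild-type, full-length caspase-8 uses it in cells.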